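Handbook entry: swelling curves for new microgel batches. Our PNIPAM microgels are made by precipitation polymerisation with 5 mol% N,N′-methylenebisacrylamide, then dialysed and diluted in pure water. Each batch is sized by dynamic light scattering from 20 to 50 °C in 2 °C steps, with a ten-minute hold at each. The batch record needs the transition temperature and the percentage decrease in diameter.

The bisacrylamide crosslinks these particles. Uncrosslinked PNIPAM reaches a hot size that depends on heating rate, so it needs a direct temperature jump, but a permanent network generally settles to one equilibrium size. The stepped programme is therefore appropriate.

1. Check that readings level off during each hold, because the sample lags behind the holder.
2. Take the transition from the curve's steepest part, where the network loses water most sharply.
3. Record 100 × (1 − diameter at 50 °C/diameter at 20 °C), since these endpoints span the collapse.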